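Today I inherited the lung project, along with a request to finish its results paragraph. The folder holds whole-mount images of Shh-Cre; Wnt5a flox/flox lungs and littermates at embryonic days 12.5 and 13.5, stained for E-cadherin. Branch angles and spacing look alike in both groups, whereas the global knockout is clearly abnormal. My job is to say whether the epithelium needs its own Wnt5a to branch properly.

I cannot call it dispensable yet. Shh-Cre starts early, but it could leave enough cells secreting Wnt5a to hide a defect that a later driver would reveal. I will measure floxed exon loss in sorted epithelium during branching, then repeat with Sox9-Cre and Cre-only controls, scoring later branches and checking for deletion in cartilage precursors. Other labs' results are mixed, so I must check this in our mice. Meanwhile I will write: "No branching defect was detected in this genotype at these stages. Deletion may be incomplete, so an epithelial requirement is not excluded."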